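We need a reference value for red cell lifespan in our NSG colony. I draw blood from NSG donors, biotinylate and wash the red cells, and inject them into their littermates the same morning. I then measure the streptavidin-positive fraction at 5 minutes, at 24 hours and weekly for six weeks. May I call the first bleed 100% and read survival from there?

Setting the 5-minute bleed to 100% is the standard approach, and its weakness is that it conceals anything that happens earlier. That matters when NSG mice receive human cells, which are partly sequestered within minutes. With leukocyte-enriched human whole blood, the baseline falls in a trough and later values tend to overshoot it.

Your cells, however, are fresh mouse red cells going into the same strain. They should mix and stay in circulation, so go ahead as planned.

For each mouse, calculate survival as 100 × the labelled fraction at that time ÷ the labelled fraction at 5 minutes. Keep the baseline timing, staining and gates consistent, and set the positive gate using unlabelled blood. Plot survival against days, read off the 50% crossing, and estimate lifespan from where the approximately linear decline extrapolates to zero. Check that the fit follows the points, then summarize across animals.

Expect a gradual fall over weeks. You have no reason to add early bleeds or allow for a rebound.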